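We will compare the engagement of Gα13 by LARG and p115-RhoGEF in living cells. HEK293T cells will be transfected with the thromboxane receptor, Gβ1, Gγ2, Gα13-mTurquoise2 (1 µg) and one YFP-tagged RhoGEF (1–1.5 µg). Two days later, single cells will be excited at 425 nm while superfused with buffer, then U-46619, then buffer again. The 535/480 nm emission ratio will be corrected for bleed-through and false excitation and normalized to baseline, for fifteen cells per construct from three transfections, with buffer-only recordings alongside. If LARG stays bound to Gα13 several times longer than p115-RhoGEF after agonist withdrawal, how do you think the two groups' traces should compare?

I expect U-46619 to activate Gα13 and recruit the RhoGEF, bringing YFP close to mTurquoise2 and raising the 535/480 ratio. After withdrawal, the ratio should fall as those complexes come apart.

Could stimulation change the ratio without specific binding? Rho activation changes cell shape, and crowding at the membrane can produce bystander FRET. However, the ratio largely cancels movement, and extra acceptor arriving at the membrane would mostly reflect recruitment by Gα13 anyway. To create or hide a severalfold kinetic difference, a nonspecific signal would have to rival the binding signal and persist through washout, which seems unlikely. Opposing changes in the donor and acceptor channels would support real FRET.

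I also wonder what the perfusion does. U-46619 is somewhat lipophilic and could linger in tubing or membranes, prolonging activation. That delay would be shared by both groups and would hide the difference only if clearance were about as slow as LARG release, or slower. With a reversible agonist, mostly ionized in buffer and under continuous flow, I expect at most some compression of the difference.

The excitation light can also bleach the fluorophores and tilt a long recovery, but the buffer-only recordings will show that drift, which should be modest at ordinary illumination.

So I expect both groups to rise from a normalized baseline of one during U-46619, then separate during washout. The p115-RhoGEF traces should return toward baseline relatively quickly, while the LARG traces should stay elevated, with a decay half-time several times longer, and may not fully recover within the recording. Buffer-only traces should remain nearly flat. Peak heights may differ with expression and fluorophore geometry, so I would compare the decays after scaling each response to its value at withdrawal.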